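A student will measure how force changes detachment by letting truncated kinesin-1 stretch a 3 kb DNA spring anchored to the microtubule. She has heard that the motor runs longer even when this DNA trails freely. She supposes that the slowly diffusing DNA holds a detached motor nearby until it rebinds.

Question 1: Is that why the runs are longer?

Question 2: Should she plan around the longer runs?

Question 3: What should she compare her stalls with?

Answer 1: Possibly, but it has not been shown. Unseen rebinding could merge runs, or weak DNA contact with the motor or microtubule could reduce detachment directly. Sampling or scoring might also contribute to the gap.

Answer 2: Yes. Longer runs do occur with a truncated kinesin-1, whatever the cause. She should take 1.5 times the bare duration as a rough planning figure and set up imaging to capture a doubled mean. With GFP on the motor and Cy5 on free DNA, she can score both kinds of run in the same movies, across about three chambers. She then fits them with one minimum duration and bootstraps the ratio of means, adding runs if the interval is wide.

Answer 3: She needs both kinds of run, because neither is established as the truer zero-load reference. Kinesin-1 stalls can last about three times as long as bare runs yet only about twice as long as free-DNA runs. Unless her ratio is tight around 1, she will report her stall duration relative to each.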